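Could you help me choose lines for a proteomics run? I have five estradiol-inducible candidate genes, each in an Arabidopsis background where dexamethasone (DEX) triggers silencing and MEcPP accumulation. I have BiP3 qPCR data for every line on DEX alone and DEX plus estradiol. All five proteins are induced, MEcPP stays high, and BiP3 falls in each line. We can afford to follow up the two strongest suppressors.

Hold the booking, because you may have no suppressors yet. Estradiol itself can lower MEcPP-triggered BiP3 expression in plants with no estradiol-inducible construct, while silencing and MEcPP remain unchanged. Evidence for this is limited, so measure it before ranking anything.

1. Regrow the candidates alongside the parental silencing line. Give every genotype DEX plus estradiol's vehicle or DEX plus estradiol, with matched doses and timing. If space is tight, sacrifice unstressed plates to keep the parent.
2. Calculate y = Ct(reference) − Ct(BiP3) for each biological replicate.
3. Within each genotype, subtract mean y without estradiol from mean y with it.
4. Subtract the parent's change from each candidate's change. This is the candidate's effect in log2 units. Obtain its confidence interval from the genotype × estradiol interaction in a two-way ANOVA.
5. Confirm comparable silencing, and compare the DEX-only groups for leakiness or insertion effects.

Rank on the corrected effects and advance only convincingly negative ones. If every line falls about as far as the parent, these data justify sending none for proteomics.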